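**Choosing hosts for polymerase studies**

When a yeast gene array fails to expand after being nicked at both ends, it is easy to blame weak cutting. In fact, two strong nicks can add fewer repeats than an unequal pair, possibly because breaks made together cannot be repaired productively.

Poor auxin-triggered protein removal in yeast invites a similar mistake. Making much more of the receptor that links the protein to the degradation machinery can leave more behind, perhaps because each partner gets its own receptor. Both failures look like too little activity and come from too much.

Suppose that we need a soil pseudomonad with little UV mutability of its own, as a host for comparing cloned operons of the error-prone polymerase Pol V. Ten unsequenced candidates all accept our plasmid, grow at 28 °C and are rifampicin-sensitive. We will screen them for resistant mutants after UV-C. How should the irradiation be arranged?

UV dose takes the place of nick strength or receptor level, and mutant frequency is the output that may fall, probably through excessive killing. An overdosed candidate could pass as an empty background, and its own activity later be credited to our clone. Unlike the yeast cases, we want a low output, so the failure would look like success.

No response at 100 J/m² is poor evidence that Pol V is missing, since such strains can respond strongly at 5 J/m².

1. Split independent mid-exponential cultures across 0, 2, 5, 10, 20 and 100 J/m², keeping medium, density and depth constant.
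2. Measure survival immediately, and add lower doses if the lowest kills heavily.
3. Regrow overnight in darkness, and compare median mutant frequencies with unirradiated values.
4. Include controls with and without Pol V at every dose.
5. Shortlist only candidates that respond little throughout, including at well-survived low doses.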